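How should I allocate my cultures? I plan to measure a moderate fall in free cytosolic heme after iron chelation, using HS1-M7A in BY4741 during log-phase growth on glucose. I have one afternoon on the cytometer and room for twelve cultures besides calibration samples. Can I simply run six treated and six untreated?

Best answer: Replicates only help if the expected baseline holds, and yours comes from a standard stock, whose oddities can pass for general rules. The wheat line 1AL6, for example, retains DNA markers from a supposedly deleted segment and so misleads people mapping them.

The oddity here is the damaged HAP1 of S288C yeast, which accounts for M7A's familiar partial loading. It causes trouble when people expect that loading from a strain with functional Hap1. Healthy W303 usually leaves M7A almost empty, so a decrease calls for HS1, which starts near 70%.

You are using BY4741, an S288C derivative, under the very conditions where the usual advice holds. Expect M7A at about 25–60%, well placed for a moderate fall. Run six independent cultures per group, interleave them on the cytometer, and compare calibrated occupancies.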